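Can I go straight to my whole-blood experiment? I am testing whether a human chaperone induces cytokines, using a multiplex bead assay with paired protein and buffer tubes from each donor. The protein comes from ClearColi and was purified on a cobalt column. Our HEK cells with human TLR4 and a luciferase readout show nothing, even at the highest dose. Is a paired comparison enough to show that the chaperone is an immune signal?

A quick paired comparison could credit your chaperone with cytokines caused by bacterial material. Blood monocytes sense far more than TLR4 agonists, and ClearColi protein can carry other stimulants, most likely lipoproteins. Every donor would receive the same impurities, so the wrong answer could look very reproducible.

The most useful change is a polymyxin B resin treatment. People skip it with this strain, but it can cut the unwanted activity substantially even when there is no TLR4 signal to remove.

Dialyze your eluate against phosphate buffer, pH 7.4, containing 150 mM NaCl. Make it 1 mg/ml and put an untreated tube aside. Measure out 200 µl of resin for every milligram and give it two washes in endotoxin-free PBS. Keep resin and protein turning together at room temperature for 8 hours, having first checked that a little of your chaperone survives this and comes back in usable yield. Then spin out the beads, sterile-filter, assay the protein again and freeze it in aliquots.

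Your HEK line cannot tell you whether that worked. Get fluorescent THP-1 NF-κB reporters with introduced TLR4, MD2 and CD14. Plain THP-1 reporters are a poor fallback, since they can react vigorously to synthetic TLR2 ligands while hardly noticing these preparations. Amplification by CD14 is the probable reason.

Plate 50,000 cells in 100 µl and add treated or untreated chaperone at identical concentrations running from below to above your blood dose. Add control wells of buffer, ultrapure LPS and synthetic lipopeptide. After 24 hours, measure fluorescence in the living cells. You want the treated sample to look like buffer at your dose. If it does not, try another round on unused resin or move to mammalian cells.

The recipe is only lightly tested, and quiet reporters do not guarantee quiet blood. Add donor tubes containing an empty-vector preparation taken through every step, or confirm the cytokines with mammalian-made chaperone.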